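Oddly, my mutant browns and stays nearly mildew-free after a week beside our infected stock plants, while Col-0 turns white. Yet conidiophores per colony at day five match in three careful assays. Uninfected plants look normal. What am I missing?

Both results may be right. My best bet is late resistance that shows best under heavy inoculation, which the stock plants supply. Mildew needs living tissue, and browning can come earlier and more strongly with more spores, so a sparse day-five assay may finish before anything dies. Conidiophores per colony also misses spores that never formed colonies.

Inoculate both genotypes at about 1 and 100 conidia per mm² in one cabinet, with slides to check the dose. Score establishment per germinated spore at day two, then stain with trypan blue at days five, seven and ten. Colonies merge, so count conidiophores per mm² in random fields, including dead or empty ones. I'd expect a clear difference at the high dose by day seven. Dose may matter less than timing or failed entry in your mutant, and this separates the three.

If nothing differs, repeat beside the stock with mildew-shielded controls, and check for thrips, another pathogen, or different light and temperature, which can trigger conditional lesions and resistance.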